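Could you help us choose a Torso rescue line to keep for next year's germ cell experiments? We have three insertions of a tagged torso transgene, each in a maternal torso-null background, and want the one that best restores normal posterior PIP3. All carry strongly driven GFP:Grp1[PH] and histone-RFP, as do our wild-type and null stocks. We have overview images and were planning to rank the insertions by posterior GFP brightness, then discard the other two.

Keep all three for now, because a dead transgene could win that ranking. At high expression, this sensor remains bright at the poles without Torso and may cover more territory. It might occupy other phosphoinositides when PIP3 is lacking, although the cause is unknown. Base the choice on individual buds at matched mitotic times.

1. Image wild type and nulls first, adding gcl mutants to show what excess PIP3 looks like. Do not substitute gcl heterozygotes for wild type, as their ratios are elevated despite normal germ cell counts.
2. Glue the posterior tip to the coverslip. With a 60× oil objective, record the nearest 20 µm in 1 µm slices at 30-second intervals.
3. Line up the movies at cycle 10 metaphase, with 300 seconds of lead-in. This is crucial because GCL already strips much of the Torso from normal buds. Nulls can pass for wild type 150 seconds before metaphase, yet read lower at metaphase itself.
4. Segment buds and nuclei as volumes. Use the eroded bud, excluding its nucleus, for cytoplasm. Use the layer between eroded and dilated outlines for membrane, making sure it spans the rim, and accept pixels above 105% of the perinuclear cytoplasmic average.
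5. Compute mean membrane over mean cytoplasm from unprocessed intensities. Average the buds for each embryo and frame, and graph the full series.
6. Compare null and wild-type embryos with a Mann–Whitney test prespecified at metaphase. If they separate, test each insertion against the null the same way. Favor one that rises above the null and closely follows wild type without overshooting.

If the controls do not separate, the assay cannot rank your lines. Check that the order survives different thresholds and is not mirrored by a PIP2 sensor, which would suggest membrane geometry. The approach has only been explored with one probe and few embryos, and low ratios may include nonspecific binding, so confirm your choice with weaker sensor expression before discarding stocks.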